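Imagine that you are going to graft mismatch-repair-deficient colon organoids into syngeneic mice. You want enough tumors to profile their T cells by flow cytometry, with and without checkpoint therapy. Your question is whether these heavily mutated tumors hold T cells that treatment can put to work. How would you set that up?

A hasty report might say "plenty of T cells, no response, resistant tumor," when the way the graft was established could be responsible.

Here is why. If your organoids grow reliably, leave the host untouched. If they don't, you can try one shot of validated CD8-depleting antibody, 200 µg intraperitoneally, on grafting day. With one antigen-carrying pancreatic line under the skin, every mouse then grows a tumor, and CD8 cells fill it about three weeks later. For organoids, you have to find out. Run an isotype comparison, score take, and count blood CD8 cells around day 3 and each week. Continue only if take rises and counts dip, then come close to control levels before you start.

Now, you have still sacrificed the first CD8 response. In some models, interrupting immunity at implantation stops radiation plus anti-CTLA4 from curing mice. We can't yet say that happens three weeks after anti-CD8, so you control for it.

Treat undepleted mice at a similar tumor size, stain tumor-specific CD8 cells from both groups for CD103, and withhold the word "resistant" unless the undepleted tumors also fail to respond.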